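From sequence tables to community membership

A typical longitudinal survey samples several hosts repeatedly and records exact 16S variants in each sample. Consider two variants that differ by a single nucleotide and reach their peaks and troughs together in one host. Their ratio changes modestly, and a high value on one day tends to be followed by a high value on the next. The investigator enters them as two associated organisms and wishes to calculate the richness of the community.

A single-nucleotide difference lies well within the variation among rRNA copies in one genome. The autocorrelated ratio does not exclude that explanation, since strains carrying both copies in unequal proportions produce drift as their abundances change. Nor would a constant ratio prove it, since distinct organisms can move in step.

Covariation, checked in counts and proportions, therefore only identifies candidates. The investigator should classify both sequences and, most importantly, align them over their full length against whole genomes of the assigned taxa and close relatives. Collections with one sequence per species conceal the relevant copies.

Exact matches at separate loci in one genome justify merging a tightly covarying pair. Close matches to different taxa, with cross-matches much worse than the usual 1% or less between copies, justify separation. A similar pair never found together remains unresolved, and richness is reported both ways.

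Merges should be checked against genomic copy ratios and remain provisional where genomes are scarce. Their reliability has not been measured, and sequencing the host's own isolates provides the direct test.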